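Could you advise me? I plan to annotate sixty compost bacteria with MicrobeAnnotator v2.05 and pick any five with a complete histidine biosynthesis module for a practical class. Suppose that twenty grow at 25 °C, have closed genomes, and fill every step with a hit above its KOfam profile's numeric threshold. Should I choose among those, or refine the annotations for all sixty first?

Your selection depends on fixed score cutoffs, and rules fitted to familiar examples tend to exclude unfamiliar ones. Microscopists who insist on transparent tissue, for instance, would discard usable wheat sections, which probably stay visible because of their cell walls.

Here, divergent enzymes may score too low, so some of your other forty strains could be wrongly called incomplete. Separately, this version accepts any hit to a profile with no threshold, which can make a module falsely complete.

Neither error can change your answer, though. Every step in your twenty candidates passes a real threshold, so removing thresholdless calls would disqualify none. Recovering missed enzymes would only lengthen a list that is already long enough. Choose your five from those twenty, using the annotations as they stand.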